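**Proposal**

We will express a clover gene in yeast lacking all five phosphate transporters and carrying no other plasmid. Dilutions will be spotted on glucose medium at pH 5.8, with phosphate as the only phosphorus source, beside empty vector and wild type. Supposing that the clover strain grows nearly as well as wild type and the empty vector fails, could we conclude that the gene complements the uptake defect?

**Review**

Many reviewers would suspect growth on stored phosphorus, but the empty vector controls for that.

I paused instead over the use of an exacting outcome to detect a simple activity, since such assays overlook weak performers. On these plates a protein probably has to deliver all the phosphorus that a cell needs. A weak one can appear inactive until 1 mM glycerol-3-phosphate is added to support basal growth.

That problem concerns negative results, however, and you are supposing clear rescue. Growth on phosphate alone is the strongest result this assay offers, and supplemented plates are then unnecessary. Proceed as written, incubating at 28°C for up to six days with the controls on each plate. If the pattern is as you describe, report that the gene complements the yeast mutant.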